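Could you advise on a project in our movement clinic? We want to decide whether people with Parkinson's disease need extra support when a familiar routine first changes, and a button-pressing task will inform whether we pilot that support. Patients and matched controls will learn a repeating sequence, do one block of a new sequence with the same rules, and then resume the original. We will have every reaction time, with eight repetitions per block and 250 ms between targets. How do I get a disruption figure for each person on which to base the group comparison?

Your decision concerns the first moments after a change, so find out whether a block average represents those moments. Suppose both groups are equally slowed at first, but controls recover sooner. The transfer averages would make patients look more disrupted initially, when their difficulty really lies in adjusting. Slow recovery after the original resumes would push their score the other way by raising the baseline.

In young adults, with 500 ms between widely spaced targets, anticipatory gaze can begin to shift within two or three repetitions of either change. Don't assume that timing for patients or your shorter interval. The size of any reaction time bias isn't established either, so treat it as a risk to examine.

1. Give everyone the customary score, which is the new-sequence block minus the average of the blocks beside it.
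2. Draw each group's curve of median correct reaction time per repetition over those three blocks.
3. Find each block's early excess by subtracting its final two repetitions from its opening two. Take the last training block's excess away from each of the others, which allows for drift such as fatigue.
4. If meaningful early slowing remains, try using those corrected values as adaptation and recovery scores. For initial cost, subtract the last training block's opening two repetitions from the new sequence's opening two. None of these scores has been validated.
5. When the resumed block supplies a baseline, drop its repetitions until times stabilise.
6. Assess split-half reliability before leading with the early score. It rests on few trials and may include surprise and some adaptation.

Flat, well-estimated curves justify using the customary score. Keep it with very noisy curves too, noting that it may understate initial cost. If early slowing is clear, present both comparisons and say whether they lead to the same decision. If they don't, and the early score is reliable, give it more weight in deciding on the pilot.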